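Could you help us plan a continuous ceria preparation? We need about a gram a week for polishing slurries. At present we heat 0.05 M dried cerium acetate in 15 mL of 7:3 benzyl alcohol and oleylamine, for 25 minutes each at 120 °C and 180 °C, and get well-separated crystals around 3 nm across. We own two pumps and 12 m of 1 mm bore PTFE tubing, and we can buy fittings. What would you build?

Build an unpressurized line, feed water alongside your precursor, and let the water boil. Your mixture would clog hot tubing on its own. Steam apparently prevents this by pushing the reacting droplets onward, so keep a back-pressure regulator off your shopping list.

Connect both pumps to a room-temperature tee, with the precursor set to 2 mL/min and the water to 1.5 mL/min. Wind three consecutive 3 m coils for 120 °C, 180 °C and cooling. You do not need the 25-minute holds. Anchor the outlet in a vented flask behind the hood shield, recover the yellow solid from beneath the emulsion, and wash it with ethanol and cyclohexane.

Your gram should take a little over an hour. The theoretical ceiling is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or 17.2 mg of oxide per minute. About a fifth of the powder will be water, ligand and carbonate, so correct by thermogravimetry when calculating recovery.

Expect uniform single crystals of familiar shape at about double your present size, and verify this by diffraction and microscopy. Little is known about pressure swings or gradual fouling, so compare early and late fractions.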